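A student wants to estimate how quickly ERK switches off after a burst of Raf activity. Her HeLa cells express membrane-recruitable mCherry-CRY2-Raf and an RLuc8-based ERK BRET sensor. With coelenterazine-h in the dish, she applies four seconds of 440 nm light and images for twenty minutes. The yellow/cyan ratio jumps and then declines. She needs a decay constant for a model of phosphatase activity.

**1. What is the usual analysis, and why does it fail here?**

One would fit an exponential from the peak onward. However, light near 440 nm suppresses RLuc8/coelenterazine-h emission, especially cyan, inflating the ratio for up to about two minutes. The fitted constant would mix reporter recovery with dephosphorylation.

**2. How should she obtain a curve worth fitting?**

She should record again, activating CRY2 with a single 100 ms pulse of narrowband 490 nm light, which triggers signaling while sparing the luciferase. Beginning near 55 µW/cm², she should find the smallest dose that reliably recruits mCherry to the membrane. Because 490 nm is a working choice with limited testing, she must also pulse sensor-only cells in substrate and confirm a flat ratio before fitting.

**3. Can she rescue the existing recordings?**

She may recover part of them. She should give sensor-only cells the original exposure with substrate, time their recovery, and exclude that interval from her fits. Falling cyan alone cannot identify the bad frames, since true energy transfer lowers cyan too. Any decay completed within that interval must be remeasured.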